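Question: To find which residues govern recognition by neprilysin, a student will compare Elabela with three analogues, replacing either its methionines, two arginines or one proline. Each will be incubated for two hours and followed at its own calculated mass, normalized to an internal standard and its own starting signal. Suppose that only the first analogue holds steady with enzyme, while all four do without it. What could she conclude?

Model answer: Analogues may ionize differently, but comparing each with its own starting signal removes that concern. What remains is that each total is inferred from one recognizable subtype. Such a count runs low when other subtypes exist, and comparisons fail when the missed share is unequal. Staining for S100B, for example, finds nearly all GFAP-positive astrocytes at the middle of the brain's corpus callosum but misses many at its sides, distorting regional counts.

The student's coverage may be just as uneven. Peptides that retain methionine can oxidize and leave their monitored masses, whereas the first analogue has lost that route. It would look protected even if none of the four were cleaved, and she might announce a recognition site that does not exist. She can conclude nothing about recognition yet.

Oxidized Elabela is uncleaved Elabela, and its share can near one half during such an incubation. Stability without enzyme does not exclude this, since the enzyme preparation may affect oxidation. She should scan the first and last samples for fragments and for full-length peptide heavier by 16 or 32 Da, then record those oxidized ions throughout. After adding their areas to the unmodified areas, she should infer cleavage only where the normalized sum drops and fragments accumulate.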